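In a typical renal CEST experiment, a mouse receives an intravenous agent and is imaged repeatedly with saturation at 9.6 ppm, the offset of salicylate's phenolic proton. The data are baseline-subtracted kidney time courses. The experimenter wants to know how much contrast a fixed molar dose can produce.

Treating sodium salicylate's curve as the ceiling would underestimate the answer. Contrast scales roughly as dose × fraction delivered × fraction present as salicylate. Injecting salicylate maximizes only the last factor. For aspirin, esterases push that factor toward one within minutes, well before the 30–40 minute peak. The ratio between agents then reduces to their delivery ratio, which can exceed one. So inject equimolar aspirin DL-lysine, expecting a steeper rise and around triple the kidney contrast. Support for that figure is slim, so measure both agents through the peak.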